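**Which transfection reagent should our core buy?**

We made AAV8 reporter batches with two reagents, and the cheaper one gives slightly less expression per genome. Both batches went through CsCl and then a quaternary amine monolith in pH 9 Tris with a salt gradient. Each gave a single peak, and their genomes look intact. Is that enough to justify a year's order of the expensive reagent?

**Best answer:** First rerun both batches with 10 mM MgCl₂ throughout the gradient. Magnesium pulls out a late peak that your buffers would largely merge with the main one, and the usual 2 mM remains untested for AAV8. That peak includes full capsids of normal density, marked chiefly by exposed VP1 N-termini and barely more deamidated. Limited evidence suggests they transduce less well, so unequal amounts could explain a small gap. Exclude them, retiter, and compare the main pools at matching doses. If the gap closes, decide on cost per usable genome.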